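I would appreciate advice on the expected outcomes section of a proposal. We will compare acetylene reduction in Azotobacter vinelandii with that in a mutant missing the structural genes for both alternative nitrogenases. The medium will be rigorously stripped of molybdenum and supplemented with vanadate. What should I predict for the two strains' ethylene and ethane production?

Removing those structural genes leaves vanadium cofactor synthesis intact, and the mutant builds up plentiful NifDK that may use this cofactor. Predict roughly parental ethylene output, with ethane around 0.6% of ethylene in either strain. Assuming inactivity could put you off by one or two orders of magnitude.

Calibrate identically for both, use cell-free negative controls, and avoid treating ethane as proof of alternative nitrogenase proteins. Because support is still narrow, propose a pilot with cellular Mo measurements. Testing the cofactor explanation also requires vanadium-free cultures and analysis of purified NifDK.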